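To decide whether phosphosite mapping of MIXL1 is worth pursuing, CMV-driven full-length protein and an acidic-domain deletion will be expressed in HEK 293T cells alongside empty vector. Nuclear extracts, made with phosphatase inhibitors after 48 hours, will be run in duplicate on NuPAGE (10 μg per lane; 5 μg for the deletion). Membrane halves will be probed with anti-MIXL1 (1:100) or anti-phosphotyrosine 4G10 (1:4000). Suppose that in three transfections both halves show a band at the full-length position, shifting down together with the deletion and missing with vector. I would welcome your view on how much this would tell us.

My first question is whether 4G10 could stick to MIXL1 merely because there is so much of it. At roughly 0.1–1% of the extract, a lane holds 10–100 ng, or about 0.4–4 pmol. Abundant endogenous nuclear proteins are present at similar or greater amounts, so general stickiness should light them up too, including in the vector lane. Meanwhile, even 1% phosphorylation supplies roughly 4–40 fmol of phosphotyrosine, plausibly enough for detection. An artefact would need a peculiar preference for unmodified MIXL1 from a selective, well-diluted antibody, which seems unlikely.

Could the band be another phosphoprotein induced by transfection? It would have no reason to shift with the deletion, and binding partners separate on a denaturing gel. The halved loading complicates intensity comparisons but leaves that shift informative.

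I would take this as good evidence that MIXL1 is tyrosine-phosphorylated in these cells, with at least one site outside the acidic domain, and proceed to mapping by mass spectrometry or tyrosine-to-phenylalanine substitutions. A phosphatase-treated sample is an easy confirmation to include along the way. The blots do not establish occupancy, function or phosphorylation at endogenous expression levels.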